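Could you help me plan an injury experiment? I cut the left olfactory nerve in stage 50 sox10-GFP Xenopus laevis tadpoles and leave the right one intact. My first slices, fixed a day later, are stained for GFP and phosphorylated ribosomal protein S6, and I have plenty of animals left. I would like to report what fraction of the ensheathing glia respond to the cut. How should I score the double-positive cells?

Change your denominator first. In this nerve, sox10-GFP labels only a few round, mostly superficial cells of unknown identity, even with anti-GFP. Vimentin reveals the fusiform cells that wrap axon bundles, roughly 300 per nerve.

1. Electroporate fluorescent dextran into the nose about three days before fixation.
2. At 24 hours after transection, fix for one hour and cut 300 µm horizontal slices.
3. Incubate in anti-vimentin (1:250) for two nights at 4°C. Also stain for phospho-S6 and nuclei.
4. Reslice full-thickness stacks, and identify bipolar cells whose vimentin-positive processes surround axons.
5. Divide the number of these cells containing phospho-S6 by their total, separately for each side.

Phospho-S6 cannot identify glia by itself, because macrophages, putative fibroblasts and the sox10-GFP-positive cells respond too. Vimentin may also label fibroblasts, so exclude the flat outer sleeve and call your scored cells putative ensheathing cells.

The reporter evidence rests on one line, and other labs' results are mixed. Compare both labels in a few uninjured siblings before cutting more nerves.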